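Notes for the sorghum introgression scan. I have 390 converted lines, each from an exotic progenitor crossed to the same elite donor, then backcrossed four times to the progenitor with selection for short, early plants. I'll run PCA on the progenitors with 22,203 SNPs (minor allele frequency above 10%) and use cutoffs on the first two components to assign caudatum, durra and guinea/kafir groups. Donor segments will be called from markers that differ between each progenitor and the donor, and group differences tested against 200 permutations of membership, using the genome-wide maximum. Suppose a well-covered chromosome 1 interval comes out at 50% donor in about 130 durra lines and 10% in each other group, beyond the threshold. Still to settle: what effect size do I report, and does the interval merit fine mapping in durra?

My first worry is that picking an interval because it crossed a genome-wide threshold inflates its apparent effect. That matters most for results that barely pass. With 130 durra lines at 50% and about 260 others at 10%, and treating each line as one observation, I get a standard error of roughly 4.8 percentage points for the difference. The 40-point gap is about eight standard errors, while a genome-wide threshold would lie at roughly four. An effect this large would be detected nearly every time, so selection should add little bias.

I also wonder whether donor segments are simply easier to see in durra, since the donor may resemble the other groups more closely. To create this contrast, I would have to miss about four fifths of the segments in both other groups. That is implausible in a well-covered interval scored with markers that distinguish each progenitor from the donor, provided uninformative lines count as missing.

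Then there is relatedness within durra, which my permutations ignore. Each line went through its own backcrossing, so retention events are largely separate, although related progenitors may share the allele being selected against. That sharing is part of the biology I want to find. I would check whether one tight subgroup supplies most carriers, but roughly 65 carriers against an unselected expectation of about 3% will not be drift or a consequence of a few borderline PCA assignments.

I would report 50% versus 10%, a difference of 40 percentage points with a rough 95% interval of 30 to 50, or about fivefold enrichment. This measures donor retention and does not give an effect on height or flowering. The interval does merit fine mapping in durra. I would narrow it using overlapping donor segments, then score height and flowering in segregating durra families to establish which trait it controls.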